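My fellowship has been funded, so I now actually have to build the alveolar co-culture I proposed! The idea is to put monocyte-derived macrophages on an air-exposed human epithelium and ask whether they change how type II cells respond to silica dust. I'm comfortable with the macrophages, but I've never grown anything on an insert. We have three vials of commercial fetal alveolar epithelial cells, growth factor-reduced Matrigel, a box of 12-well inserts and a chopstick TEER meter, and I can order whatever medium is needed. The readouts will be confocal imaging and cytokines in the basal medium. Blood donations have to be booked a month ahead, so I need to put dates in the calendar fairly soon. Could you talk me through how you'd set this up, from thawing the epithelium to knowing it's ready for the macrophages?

I'd allow three to four weeks per culture, and pilot the inserts first.

1. Thaw one vial into medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. Standard medium can turn these cells spindle-shaped.
2. Seed 50,000 to 60,000 cells/cm² on Matrigel-coated inserts, feeding every two days.
3. Stay submerged until day 14. Type II cells accumulate after confluence (around day 3), so lifting then leaves fewer.
4. Air-lift to mature junctions and surfactant production, feeding basally.
5. Add macrophages 7 to 14 days later, once the surface stays dry, HTII-280 persists and blank-corrected TEER (measured briefly submerged) plateaus.

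Timing may vary by lot, so stain submerged pilot inserts on days 3, 7, 14 and 21, and schedule the lift for when HTII-280 levels off, at roughly 10% of cells. Pro-SP-C overcounts type II cells here.

Provisionally book blood for weeks 9 and 11, seeding two weeks before each donation and allowing seven days for differentiation. The inhibitors can alter cytokines, so check in the pilot that markers survive their withdrawal.

If staining is poor, try organoid expansion in CK+DCI (CHIR99021, KGF, dexamethasone, cAMP, IBMX), banking extras, or adult type II cells. Either needs its own airlift timing, and any dexamethasone withdrawn before co-culture because it suppresses cytokines.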